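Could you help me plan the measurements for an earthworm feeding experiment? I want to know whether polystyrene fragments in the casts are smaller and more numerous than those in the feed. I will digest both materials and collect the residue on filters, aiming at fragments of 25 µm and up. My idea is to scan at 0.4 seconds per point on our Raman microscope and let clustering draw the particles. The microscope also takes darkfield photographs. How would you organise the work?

I would settle how to count before running the main samples. On polylactide, quick clustered maps miss particles and return much less area than optical targeting. The spectra could be too weak to assign, or the sampling points could be too far apart. If your polystyrene is affected too, shrunken or split outlines could look like grinding in the gut. Other groups' results are not uniform, so build a comparison into the first session.

1. Prepare sparse filters from both feed and casts, and mount them flat. Spread the residue over more filters if necessary. Touching particles lower an optical count, and on crowded, dirty filters most spectra can fail to match.

2. Photograph a few fields of each in darkfield at 2 µm per pixel. A round 25 µm fragment then covers about 120 pixels, comfortably more than the 50 you need.

3. Find objects with an adaptive Gaussian threshold in two passes. Use windows above 49 pixels for the large ones and above 9 for the small ones, scaled to your images. This picks up more true particles than a global Otsu threshold, but also more spurious ones.

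4. Mark some images by hand and tune the settings to reproduce their counts, areas and Feret diameters. Regard the resulting areas as estimates.

5. Record about 20 seconds of signal near each object's centre, at a power that does not damage it, and match the spectrum against a library. Report unmatched objects as unidentified, separately for feed and casts.

6. Run your proposed scan on those same fields and overlay it on the photographs. Compare the number and outlines of confirmed polystyrene fragments with what the clustering draws.

Decide beforehand how much disagreement your feed-to-cast comparison can tolerate. If the scan stays within that limit for both materials, use it. If it fails for either, measure both with photographs and one long spectrum per particle.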